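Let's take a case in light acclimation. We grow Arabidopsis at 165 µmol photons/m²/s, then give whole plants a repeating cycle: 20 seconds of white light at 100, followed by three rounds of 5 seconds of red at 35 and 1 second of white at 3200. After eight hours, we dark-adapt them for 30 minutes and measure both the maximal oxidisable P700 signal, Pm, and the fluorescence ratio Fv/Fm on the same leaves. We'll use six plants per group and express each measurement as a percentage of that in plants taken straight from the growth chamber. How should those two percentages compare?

Pm reports how much Photosystem I can still be photo-oxidised, while dark-adapted Fv/Fm reports the maximum efficiency of Photosystem II. During the dim parts of our cycle, the thylakoid proton gradient is small, so there is little braking of electron flow at cytochrome b6f. Each one-second flash then sends electrons into Photosystem I faster than carbon fixation can remove them, and ends before protection fully engages. The resulting reactive oxygen damages its iron-sulfur centres, and replacing the complexes takes days.

We might wonder whether flashes at 3200 would damage Photosystem II just as badly. Its damage, however, scales roughly with the total light dose. The flashes occupy only 3 seconds in every 38, and our average intensity is about 320 µmol photons/m²/s, roughly twice growth light. Repair of the D1 protein runs throughout the treatment and can largely keep up with that load. Our 30 minutes of darkness also lets most reversible quenching relax. Photosystem II should therefore lose only a little, whereas Photosystem I accumulates essentially unrepaired damage from nearly 2,300 flashes.

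We expect the Pm percentage to be much lower than the Fv/Fm percentage. As rough estimates, Pm might fall to half of the chamber value or less, while Fv/Fm stays at around 85 to 95% of it. Six plants per group should readily resolve that gap, which reflects largely selective photoinhibition of Photosystem I.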